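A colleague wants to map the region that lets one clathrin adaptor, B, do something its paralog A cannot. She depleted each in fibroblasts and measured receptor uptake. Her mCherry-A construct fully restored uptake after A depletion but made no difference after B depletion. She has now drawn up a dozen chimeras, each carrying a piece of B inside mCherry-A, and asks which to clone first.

Starting on the chimeras could mean mapping a difference that mCherry created. A fusion can fully replace its own protein yet fail to cover for a paralog that the native protein can replace.

She should first give B-depleted cells empty vector, untagged A, mCherry-A or untagged B, using knockdown-resistant constructs and a separately expressed marker. She should compare expression by immunoblot, and uptake against undepleted controls. If untagged A rescues, there is no B-specific uptake function to map at that dose. Mapping is justified if untagged A fails despite adequate expression and self-rescue, while B succeeds.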